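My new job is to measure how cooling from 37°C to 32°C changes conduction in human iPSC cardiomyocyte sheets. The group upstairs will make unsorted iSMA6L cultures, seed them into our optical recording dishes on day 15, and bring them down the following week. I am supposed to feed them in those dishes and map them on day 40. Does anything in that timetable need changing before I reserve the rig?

Unsorted cells at nearly six weeks make me pause. I know that mixed cultures dissociated at three weeks or later re-form as clusters and conduct slowly and erratically. That is firmest for m34Sk3, with some indication of it in iSMA6L, and it would muddle a measurement of slowing by cold.

But the age that counts is the age at dissociation. Mine will be taken apart once, on day 15, safely ahead of day 18. After that they simply grow older on the surface where I will record them, which is just what I would have arranged. They will have had 25 days to settle, and they only need ten. I see no reason to record sooner, and a pilot comparing replating dates would answer a question this job does not raise.

I will ask upstairs to keep a few undissociated wells as the usual controls. Before cooling each dish, I will pace it at 60 and 100 beats per minute and check for whole wavefronts with no skipped responses. I am reserving the rig for day 40.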